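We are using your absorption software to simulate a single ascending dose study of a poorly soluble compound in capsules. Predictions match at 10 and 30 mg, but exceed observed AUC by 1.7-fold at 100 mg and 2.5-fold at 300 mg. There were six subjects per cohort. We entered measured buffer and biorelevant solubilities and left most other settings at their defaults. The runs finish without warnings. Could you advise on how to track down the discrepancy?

The most likely explanation is that the model allows too much drug to dissolve at the higher doses. The match at 10 and 30 mg suggests that disposition is reasonable, but those doses may barely test the solubility limit. A run without warnings does not show that the defaults suit your compound.

First, plot individual dose-normalised profiles. With six subjects per cohort, variability could explain part of a 1.7-fold miss, though probably not the trend. Lower curves with parallel terminal slopes support an absorption limit. Also confirm that the higher cohorts had the same capsule strength, fill, drug batch and meal conditions, and that AUC covers the same interval in both datasets.

Next, look at the predicted fraction absorbed and run sensitivity analyses at 300 mg. Start with solubility, checking the units, reference pH and bile salt concentrations, and that the measurements represent the clinical solid form. Entering a biorelevant value as aqueous solubility can count bile solubilisation twice. Then examine fluid volumes and colonic absorption, since defaults can be generous for poorly soluble drugs. If much of the predicted uptake is colonic and the simulated peak is too late, switching off colonic absorption is a quick diagnostic.

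Replace the default particle size with the measured distribution, then try a two- to fivefold larger radius to represent aggregation. If the compound is a weak base or a salt, move precipitation to the top of your list and vary its time constant tenfold each way, ideally anchoring it with a transfer experiment. Biorelevant dissolution of the clinical capsules will show whether larger fills disperse poorly.

Keep disposition fixed, fit only one or two parameters to the 100 mg data, and test against 300 mg, confirming that the low doses still match. Compare Cmax and Tmax too, since several settings can give the same AUC. If no plausible values work, check for saturable plasma protein binding, which can lower total AUC while unbound exposure stays proportional.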